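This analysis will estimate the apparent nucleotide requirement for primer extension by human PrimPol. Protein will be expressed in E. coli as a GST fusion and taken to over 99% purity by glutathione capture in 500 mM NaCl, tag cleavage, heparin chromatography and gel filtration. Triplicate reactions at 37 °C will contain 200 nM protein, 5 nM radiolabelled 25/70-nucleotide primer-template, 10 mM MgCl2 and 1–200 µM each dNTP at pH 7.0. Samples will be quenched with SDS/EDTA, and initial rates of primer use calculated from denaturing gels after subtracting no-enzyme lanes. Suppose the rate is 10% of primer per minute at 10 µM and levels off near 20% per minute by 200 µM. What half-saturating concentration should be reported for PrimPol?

Let's put the numbers on a saturation curve. With a plateau near 20% per minute, the rate of 10% per minute at 10 µM is halfway. If the true asymptote is slightly above the 200 µM reading, we get about 11 µM, essentially the same answer.

Could the nucleotide supply distort that? Even copying all 45 template bases on 5 nM DNA consumes only about 0.2 µM nucleotide in total, negligible near our midpoint. At the top, 0.8 mM total dNTP leaves most of the 10 mM magnesium free, so chelation won't create the plateau.

Next we should ask whose activity this is. We are extending only 1 nM primer per minute with 200 nM protein, so a trace of fast E. coli polymerase could contribute, and neither 99% purity nor no-enzyme lanes exclude that. However, it would have to survive high-salt affinity capture, heparin and gel filtration, then compete with excess PrimPol for DNA. We would also expect primer use by a trace of polymerase I to saturate at lower nucleotide concentrations. Slow extension is normal for PrimPol in magnesium, so contamination is the less likely reading. An identically purified catalytic mutant would confirm the assignment.

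Finally, enzyme exceeds DNA and we count each primer only once, so our curve describes initial extension, including DNA binding, and does not give a classical steady-state Km.

We should report an apparent half-saturating concentration of about 10 µM of each dNTP for primer extension, specifying this primer-template, 200 nM PrimPol, 10 mM MgCl2, pH 7.0 and 37 °C.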